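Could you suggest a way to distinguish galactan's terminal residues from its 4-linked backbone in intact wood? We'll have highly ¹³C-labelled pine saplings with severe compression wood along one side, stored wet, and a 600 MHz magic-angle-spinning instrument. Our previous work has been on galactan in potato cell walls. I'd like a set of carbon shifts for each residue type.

You're following a familiar polymer into an unfamiliar matrix, and the matrix decides how sharp its signals are. When neighbours stop a chain from moving, its various local shapes no longer average out, and nearby resonances blur together. Unlike potato galactan, compression-wood galactan is fairly immobile and disordered, wet storage notwithstanding. Mobility selection won't lift it clear of cellulose, and INADEQUATE would leave both your sets incomplete.

Fortunately, the two residue types differ strongly at C4. Record cross-polarisation proton-driven spin diffusion with 30 ms mixing, which links C4 mainly to carbons in its own residue. Repeat it exactly on opposite wood, which has little galactan. Subtract the opposite slice from the compression slice at 69.5 ppm for your terminal set, and at 78.5 ppm for your backbone set. Match the cellulose signals at 89 ppm initially, then try other scalings and keep the peaks that don't shift.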